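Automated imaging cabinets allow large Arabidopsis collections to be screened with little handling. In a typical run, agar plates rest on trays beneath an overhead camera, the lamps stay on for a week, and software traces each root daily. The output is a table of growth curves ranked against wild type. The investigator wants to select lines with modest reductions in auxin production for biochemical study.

The cabinet's growth conditions determine what its camera can detect. On illuminated horizontal trays, even the known biosynthesis mutant wei8 has roughly normal root length, so precise tracing may still miss the desired lines. An initial dark period shortens its roots. The much clearer defects, disturbed gravitropism and meristem degeneration, emerge when that schedule is combined with vertical growth.

1. Fit upright racks and a side-facing camera. If the cabinet cannot accept them, grow the plates elsewhere and image only at the end.
2. Place a row of candidates, wild type and wei8 on every replicate plate. A usual medium is MS containing 1% sucrose and about 1% agar.
3. Chill at 4°C for three days and trigger germination with two hours of light.
4. Hold the plates vertical at about 22°C for three days in darkness. Suspend any imaging that would illuminate them.
5. Switch to continuous light for four days without laying them down.
6. Image the undisturbed seedlings. Export root length and vertical growth index, calculated as the tip's depth below the root base divided by traced length. Lower values indicate wandering.
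7. Examine propidium iodide-stained tips by confocal microscopy, scoring meristem size and the proportion degenerated.

Run the controls alone before committing the collection, because the benefit of upright growth has little quantitative support and may vary among mutants. Wild type should have downward roots with intact tips, and wei8 should be plainly abnormal in both respects. Otherwise, test combinations of orientation and lighting and adopt the most discriminating one.

Hits require auxin measurement under the selected conditions, or rescue, to distinguish them from transport and signaling defects. Lines that pass may still be affected in other organs or at other ages. Store orientation and light history with every image and report both in figures.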